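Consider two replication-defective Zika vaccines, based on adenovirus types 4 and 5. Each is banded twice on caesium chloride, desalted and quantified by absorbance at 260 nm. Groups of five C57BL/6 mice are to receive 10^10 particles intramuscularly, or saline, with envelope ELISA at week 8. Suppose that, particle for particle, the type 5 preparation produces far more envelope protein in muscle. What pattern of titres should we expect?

Let's follow the dose from tube to titre. Caesium chloride banding leaves most empty capsids and free DNA behind, desalting removes the salt, and absorbance then counts genome-containing particles, infectious or not. The two preparations could differ severalfold in their infectious fraction. However, we've already supposed that type 5 makes far more envelope per particle in muscle, which includes any such losses. They could help explain the gap, but wouldn't reverse it or make the antibody difference unreal.

Next, envelope must reach B cells in the draining node, and the resulting antibody must bind our plate. With the same insert, secretion and folding should be similar, and antibodies against the adenovirus capsid shouldn't register on purified envelope. Could the response saturate and hide the gap? That would require type 4 to supply near-maximal antigen already, which is unlikely after one dose of a much weaker expresser.

At week 8 we should therefore expect clearly higher titres with type 5, low or even undetectable titres with type 4, and background with saline. The titre ratio needn't match the expression ratio. This ranks the preparations at equal particle dose, and we'd need infectious titres before attributing the difference to serotype itself.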